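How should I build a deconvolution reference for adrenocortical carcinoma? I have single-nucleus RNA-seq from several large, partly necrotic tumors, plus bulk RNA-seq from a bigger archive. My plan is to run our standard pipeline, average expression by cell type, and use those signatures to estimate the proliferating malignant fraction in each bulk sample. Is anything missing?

Check which nuclei reach the averaging step. Standard pipelines often reject anything over 5% mitochondrial counts. In necrotic tumors, those profiles can include much of the malignant compartment, even proliferating cells. Your bulk samples still contain their RNA, which an incomplete reference may assign to other populations.

Return to the raw counts, preferably from blocks with RIN of at least 7. Clean up ambient RNA, doublets and low-count profiles, then cap 100 × mitochondrial UMIs / total UMIs at about 50. Compare per-tumor losses with caps of 5, 10 and 20. Regress the percentage out using SCTransform and cluster.

Subcluster any high-mitochondrial group, annotating it by lineage, cycling genes and inferred copy number. It may mix tumor and stroma, so do not average it wholesale. Keep populations backed by tissue evidence, such as cleaved caspase-3 or a sharply delimited mitochondrial signal in spatial data. Drop unidentifiable, low-complexity ones.

Because support for the 50% figure is slim, deconvolve using references with and without these nuclei, and report how far the estimates move.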